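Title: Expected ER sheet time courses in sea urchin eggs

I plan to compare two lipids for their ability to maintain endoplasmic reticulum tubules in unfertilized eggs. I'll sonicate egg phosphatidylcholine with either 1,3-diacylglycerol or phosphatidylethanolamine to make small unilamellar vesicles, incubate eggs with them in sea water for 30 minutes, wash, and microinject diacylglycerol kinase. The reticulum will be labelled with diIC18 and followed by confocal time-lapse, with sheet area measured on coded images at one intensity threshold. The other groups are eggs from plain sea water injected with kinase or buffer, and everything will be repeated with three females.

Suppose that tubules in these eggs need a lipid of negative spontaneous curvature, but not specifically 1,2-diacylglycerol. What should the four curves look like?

Your prediction follows from what the kinase can remove. It converts 1,2-diacylglycerol to phosphatidic acid, depleting a lipid with strongly negative curvature. Phosphatidylethanolamine is not a substrate and 1,3-diacylglycerol is at best a poor one, so both should persist and, on your supposition, substitute for what is lost.

If the experiment misled you despite good controls, one cause could be the vesicles themselves, since neither plain sea water group meets them. However, phosphatidylcholine is roughly cylindrical and already abundant in the reticulum. Adding more should be neutral or slightly favour flat membrane, whereas a false rescue would require it to suppress most of the kinase response. That is unlikely, and your first frames will show whether loading changed the starting morphology. A carrier-only group would confirm this, but it doesn't alter the prediction.

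The other unseen step is delivery. Diacylglycerol crosses bilayers readily, while phosphatidylethanolamine depends on flippases and intracellular transport, and has less curvature effect per molecule. Cells have those routes, and the added lipid only needs to replace a minor membrane component, so protection is plausible, though it may be less complete. A failed rescue would be ambiguous, however. You would need evidence that the lipid reached the reticulum before reading it as a specific need for diacylglycerol.

I would draw all four curves of sheet area starting at about the same low value. The buffer curve stays nearly flat. The kinase-only curve rises progressively, perhaps after a short lag, and eventually levels off well above the rest. Both the 1,3-diacylglycerol and phosphatidylethanolamine curves stay close to buffer, or rise later and much less than with kinase alone. They need not coincide, and any gap could reflect loading as much as curvature. The phosphatidylethanolamine curve is the more telling one, because protection by a chemically different lipid is what points to shape as the requirement.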